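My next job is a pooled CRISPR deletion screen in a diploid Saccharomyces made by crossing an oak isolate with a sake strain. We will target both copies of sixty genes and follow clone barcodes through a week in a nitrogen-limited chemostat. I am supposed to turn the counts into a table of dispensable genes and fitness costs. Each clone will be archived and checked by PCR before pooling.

A barcode tracks the fitness of a whole genome. I need to know that the deletion is the only relevant change, and neither the counts nor the PCR will reveal loss of heterozygosity (LOH). At KSR1 in SC5314-derived Candida albicans, nulls come with LOH across most of the chromosome. Our cross could behave differently, but I should look, since several barcodes could agree through shared LOH.

Pooled DNA would blur individual genotypes, so I will work from the archive. I will genotype heterozygous markers flanking each target and along both arms in every null, the parent and unscreened controls edited the same way.

Clones destined for the pool then get sequenced with the parent. I will plot alternate reads / total reads at parental heterozygous sites, seeking long or short runs that leave 0.5 for 0 or 1. Computing 2 × mean window depth / median nuclear depth over 500-base windows will expose chromosome loss.

Genes represented only by clones with large LOH will be listed as unresolved in the parent. I will calculate fitness costs from otherwise clean clones that remain heterozygous.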